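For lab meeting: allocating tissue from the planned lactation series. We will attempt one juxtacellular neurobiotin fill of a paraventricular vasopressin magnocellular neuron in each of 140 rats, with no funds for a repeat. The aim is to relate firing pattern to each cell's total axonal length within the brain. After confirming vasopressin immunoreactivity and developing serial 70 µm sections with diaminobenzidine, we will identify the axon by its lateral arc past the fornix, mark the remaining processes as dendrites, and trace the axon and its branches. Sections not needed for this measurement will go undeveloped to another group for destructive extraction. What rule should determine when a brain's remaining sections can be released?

We need total axonal length, so a section is spare only if it contains none of the cell's axon. Neurobiotin is invisible in undeveloped tissue, and extraction is irreversible. The tempting rule is to follow the axon past the fornix, finish its branches and release everything else.

That works only if the remaining processes really are dendrites. The lateral arc identifies one axon without excluding another. Magnocellular axons can arise from dendrites, and a process that looks dendritic near the soma could give off an axon farther out. We don't know how often our cells will have a second one, but if we label those processes by elimination and stop following them, we will give away the evidence. Should that branching vary with firing pattern or lactation, the missing length would bias our main comparison, and 140 rats would not average it out.

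The label raises another problem. Neurobiotin crosses gap junctions, and, as we recall, dye coupling among magnocellular neurons increases in lactation. A coupled neighbor could also be vasopressin-positive, so immunoreactivity would not tell us whose axon we had traced. Juxtacellular fills usually label one cell, but we need the sections through the nucleus to establish that. Diaminobenzidine also reveals endogenous peroxidase in blood cells, though these are readily distinguished from continuous fibers. Fading label matters more, because it can mimic an ending.

Releasing tissue on the strength of the lateral axon alone therefore carries a real risk of an undercount that we could neither detect nor repair, whereas holding it in cryoprotectant mainly costs time. We should release a successfully filled brain's remaining sections only after confirming a single labeled soma and following every process, including the presumed dendrites, to a clear ending or its exit from the brain, with developed, label-free sections beyond each ending. If any process fades or is lost, that brain's sections stay with us until it is resolved or the cell is excluded.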